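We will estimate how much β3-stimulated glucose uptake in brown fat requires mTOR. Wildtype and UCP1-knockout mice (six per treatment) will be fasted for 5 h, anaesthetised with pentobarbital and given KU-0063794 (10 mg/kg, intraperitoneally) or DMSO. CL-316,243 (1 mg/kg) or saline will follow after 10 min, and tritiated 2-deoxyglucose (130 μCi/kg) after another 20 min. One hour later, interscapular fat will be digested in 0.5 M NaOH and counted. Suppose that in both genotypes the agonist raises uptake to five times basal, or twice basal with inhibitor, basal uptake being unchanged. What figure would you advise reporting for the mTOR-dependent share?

I need the right denominator first. The question concerns stimulated uptake, so I subtract basal from both conditions. The agonist adds four basal units without inhibitor and one with it, meaning that three of the four are lost. Comparing five with two directly gives 60%, but that describes total uptake, including the basal part. Any constant background from extracellular tracer in the digest also cancels when I use the increments.

Could either drug change the amount of UCP1 and thereby alter uptake? The agonist can induce its transcription quickly, but only 90 minutes pass between inhibitor injection and tissue collection, whereas the UCP1 protein pool turns over across days. A change large enough to remove three quarters of the response is implausible. More decisively, the knockouts have no UCP1 to change and show the same result, so I can dismiss that explanation.

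I also wonder how closely inhibitor sensitivity matches mTOR dependence. KU-0063794 is a fairly selective inhibitor of both mTOR complexes, and unchanged basal uptake argues against general toxicity or a gross disturbance of tracer delivery. Inhibition may be incomplete at this dose, so the remaining quarter is not necessarily independent of mTOR. Because dosing is systemic, the estimate can also include indirect contributions, such as insulin released after the agonist acting through mTOR. These points limit how precisely I can locate the mechanism, but they give me no reason to adjust the measured figure.

I would report that about 75% of the β3-stimulated increase in brown fat glucose uptake is mTOR-dependent, as defined by sensitivity to KU-0063794 at this dose, in both wildtype and UCP1-knockout mice. The calculation is (5 − 2)/(5 − 1), and it does not distinguish mTORC1 from mTORC2.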